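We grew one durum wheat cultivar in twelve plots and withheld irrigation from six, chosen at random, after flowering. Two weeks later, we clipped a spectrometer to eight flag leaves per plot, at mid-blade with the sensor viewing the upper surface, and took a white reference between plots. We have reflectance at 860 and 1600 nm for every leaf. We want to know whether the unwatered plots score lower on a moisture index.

A clip records light scattered back by leaf tissue. Water absorbs very little at 860 nm and moderately at 1600 nm. Calling those reflectances N and S, wetter leaves therefore raise I = (N − S)/(N + S).

Differentiating shows how any small change moves the index:

ΔI ≈ 2(S·ΔN − N·ΔS)/(N + S)².

Turning a wheat flag leaf to its underside tends to make ΔN positive and ΔS negative, so I rises by some amount b with no added water. Structure or composition is the likely cause, since the strong water bands are darker on the upper side.

If a fraction f of a group's scans are undersides, its mean shifts by f·b. Mixed scans thus call for a paired test of each index on both sides, or for water thickness fitted with the PROSPECT leaf model, which appears insensitive to side.

Here the sensor always viewed the upper surface, so f is zero in both groups and the term vanishes. Calculate I for each leaf, average within plots, and compare the two sets of six means with an ordinary t-test and confidence interval.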